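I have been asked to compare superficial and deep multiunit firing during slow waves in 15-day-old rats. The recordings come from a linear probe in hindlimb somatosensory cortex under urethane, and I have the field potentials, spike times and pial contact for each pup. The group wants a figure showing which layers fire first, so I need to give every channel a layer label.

Normally I would label the delta polarity flip as layers II–III, but that adult rule would make middle-layer spikes look superficial. At this age, waves reverse gradually around 750–900 µm, in layers IV–V, and are most negative in VI. Adults reverse near 400 µm and peak in V. Layer thickness is already adult-like, but middle-layer synaptic currents are immature, so scaling down worsens the error. I will find each pup's 0.5–3 Hz power trough, confirm opposite signs across it, and calibrate its layer against shrinkage-corrected tracks before grouping spikes.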